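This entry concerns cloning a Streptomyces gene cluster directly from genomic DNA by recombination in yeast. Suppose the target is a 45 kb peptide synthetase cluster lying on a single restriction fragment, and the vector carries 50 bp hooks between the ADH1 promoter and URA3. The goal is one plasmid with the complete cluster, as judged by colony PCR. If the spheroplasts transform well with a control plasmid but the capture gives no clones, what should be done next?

Rebuild the vector with 1 kb arms on either side of the whole promoter-URA3 cassette, and keep the counter-selection. For closely related Streptomyces clusters in one yeast strain and vector family, this layout gives mostly correct clones where short hooks give none.

Two tempting fixes fall short. Extending the hooks to 1 kb where they sit is not possible, because the space between promoter and gene tolerates only about 130 bp in total. Switching to long arms without counter-selection is enough for some clusters, but difficult ones give abundant empty vector and few or no correct clones.

1. Amplify about 1 kb from each cluster boundary. Confirm that both arms match the same genomic restriction fragment, and preserve their genomic order and orientation.

2. Assemble backbone, left arm, ADH1 promoter, cut site, URA3, right arm and backbone, in that order. Between promoter and gene, leave only a short linker with a unique site such as PmeI. The backbone must contain no other URA3.

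3. Linearize at the linker. The arms will lie back from the tips, and they work in that position. A vector that simply rejoins expresses URA3 again, so 5-fluoroorotic acid (5-FOA) kills its host. When both arms recombine with the target, the cluster takes the cassette's place and the host survives.

4. Transform spheroplasts of a strain without functional URA3, such as VL6-48N. Working amounts are 0.1–0.2 µg of vector and 2–4 µg of digested genomic DNA. Select for the backbone's yeast marker on plates containing 1 mg/ml 5-FOA.

5. Test colonies by PCR at the left end, middle and right end of the cluster, since counter-selection lets some background through. Keep the colonies that give all three products.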